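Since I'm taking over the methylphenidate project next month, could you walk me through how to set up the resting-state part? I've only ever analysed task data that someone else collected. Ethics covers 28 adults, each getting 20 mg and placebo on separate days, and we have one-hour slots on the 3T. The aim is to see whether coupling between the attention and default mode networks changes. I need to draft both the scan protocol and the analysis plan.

Run a double-blind, counterbalanced crossover, a week apart at the same time of day, with caffeine and meals standardised.

- Start rest about 90 minutes after dosing, assuming immediate release.
- Collect a T1, fieldmaps and three eight-minute fixation runs (2.5 mm, TR about 1.5 seconds, multi-echo if available).
- Record pulse, breathing, blood pressure and sleepiness, since methylphenidate affects physiology and alertness.
- Use fMRIPrep, then regress motion, tissue and physiological signals, filter at 0.01 to 0.1 Hz and censor above 0.3 mm.
- Preregister one paired comparison of mean Fisher z between Schaefer dorsal attention and default mode parcels.

Report results with and without global signal regression, choosing the primary beforehand, because it shifts this coupling negative. Also plan a rerun adding independent component analysis (ICA) denoising, using FIX or, for multi-echo, tedana, since drug-related artefacts can survive those regressors and mimic coupling changes. Pilot one session through the whole pipeline before dosing anyone.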